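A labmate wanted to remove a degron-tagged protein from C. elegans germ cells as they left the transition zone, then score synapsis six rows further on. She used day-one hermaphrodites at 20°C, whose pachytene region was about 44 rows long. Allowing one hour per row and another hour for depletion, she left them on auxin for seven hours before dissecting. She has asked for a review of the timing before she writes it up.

Rows record elapsed time because nuclei travel down the gonad in order as they mature. An hour per row underestimates that time in the last 20 or so rows of pachytene, where movement drops to about 0.8 and then 0.57 rows per hour, and each segment needs its own rate. Her nuclei were scored about 38 rows from the end, well before that slowdown. Early nuclei advance around 1.2 rows per hour, close enough to the usual rule over six rows. Seven hours was reasonable, and she can write it up as planned.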